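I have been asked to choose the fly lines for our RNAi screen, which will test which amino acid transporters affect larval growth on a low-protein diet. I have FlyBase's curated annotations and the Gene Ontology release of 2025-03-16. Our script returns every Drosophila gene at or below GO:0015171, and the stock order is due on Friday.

Curation vouches for each gene's term, but that term's is_a parent can still be wrong. This release files glutamate-gated ion channels (GO:0004970) under amino acid transporters, although glutamate only opens them. I could end up ordering knockdowns of synaptic receptors.

First I'll read each contributing term's definition and ask whether an amino acid actually crosses the membrane. I'll subtract GO:0004970, any other misplaced term, and their descendants. Then I'll match direct annotations to what remains, keeping genes with independent transport support, and check the families before ordering.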